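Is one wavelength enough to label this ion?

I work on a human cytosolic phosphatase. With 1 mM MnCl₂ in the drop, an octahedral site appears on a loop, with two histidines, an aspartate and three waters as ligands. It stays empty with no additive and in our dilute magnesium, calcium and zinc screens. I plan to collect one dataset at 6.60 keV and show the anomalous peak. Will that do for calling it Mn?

Best answer: No. You need data on both sides of the zinc edge as well as the manganese edge. Zinc travels in reagents, labware and protein preparations, and generally binds His/carboxylate sites more tightly. It can be the main occupant of a site that appears only with MnCl₂, even when dilute zinc alone leaves it empty. Geometry can hide a mixture, and half manganese with half zinc still gives about a threefold Mn jump.

First take emission spectra at roughly 12 keV from crystals with and without MnCl₂. They tell you which metals are present, though not where. Scan each one's edge, always including zinc. Then collect these four anomalous datasets from one crystal at low dose. The table gives approximate f″ in electrons.

| keV | Mn | Zn | S |
|---|---|---|---|
| 6.50 | 0.5 | 1.0 | 0.8 |
| 6.60 | 3.9 | 1.0 | 0.8 |
| 9.60 | 2.1 | 0.5 | 0.4 |
| 9.70 | 2.1 | 3.9 | 0.4 |

Straddle any other candidate's edge too, using 7.07 and 7.17 keV for iron.

Compute anomalous difference maps with identical phases and resolution. Because σ reflects each dataset's noise, scale against well-ordered sulfurs: A = f″(S) × site peak / mean sulfur peak. Solve A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) by least squares for the occupancies, which will only be rough. Manganese alone gives a peak at 9.70 keV, so look for the increase from 9.60.

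Two jumps mean a mixed site. Write plain "Mn" only if good data show no rival jump, and mark it provisional if you lack those data.

Nobody can give you reliable odds of finding zinc, as the evidence is sparse. You can check your readout by adding 10 µM ZnCl₂ to your manganese condition, which should raise zinc's relative signal. Keep the same crystal form, and avoid millimolar zinc, which may precipitate the protein. The result will not identify the zinc's origin or the physiological metal.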